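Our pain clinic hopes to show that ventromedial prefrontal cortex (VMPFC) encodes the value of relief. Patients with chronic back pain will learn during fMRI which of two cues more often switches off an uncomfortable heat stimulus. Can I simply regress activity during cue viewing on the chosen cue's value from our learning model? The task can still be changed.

A quick positive result could credit value with activity that confidence predicts better. That happens in VMPFC when young adults learn from monetary gains and losses while rating confidence, though whether pain relief behaves likewise needs checking.

Add a confidence rating before each outcome. Z-score ratings and value within patient and run, and let both modulate one cue-viewing regressor with orthogonalisation off. Test both coefficients in an independent VMPFC mask. Losing the value effect would not disprove value coding, but claim value beyond confidence only if that effect survives.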